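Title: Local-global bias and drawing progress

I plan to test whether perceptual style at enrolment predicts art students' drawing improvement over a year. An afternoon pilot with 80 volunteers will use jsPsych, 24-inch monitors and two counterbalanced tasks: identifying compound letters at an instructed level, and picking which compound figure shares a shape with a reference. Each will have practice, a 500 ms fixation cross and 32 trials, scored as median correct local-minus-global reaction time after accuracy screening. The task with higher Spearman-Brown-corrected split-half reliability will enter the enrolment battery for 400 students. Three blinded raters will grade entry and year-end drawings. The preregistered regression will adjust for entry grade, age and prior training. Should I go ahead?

Picture one volunteer sitting down that afternoon. She arrives with a particular mood and level of alertness, settles at some distance from the monitor and adopts a strategy during practice. Her 32 trials then take roughly two minutes. Both halves of her score share all those passing conditions, so they could agree well even if she would show a different bias next week. Yet we want something durable enough to shape a year of learning. Split-half reliability cannot separate that from a temporary attentional set, and it could favour the task that locks people most firmly into one.

We also have only about 16 trials per level before errors are removed. Subtracting two closely correlated reaction times cancels much of the stable variation between people while retaining the noise from both. Both tasks could therefore be poor, and our rule would still declare a winner. As a rough illustration, if only 30% of score variance is stable, a true correlation of 0.2 shrinks to about 0.11, which 400 students could easily miss.

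Other worries carry less weight. Attending to one level can prime the next task, but counterbalancing spreads that across both candidates. Constant browser and monitor delays largely cancel in the subtraction. Students who start well have less room to improve, but adjusting for entry grade is a reasonable way to handle that.

I would make two changes before committing the cohort. We should bring the pilot volunteers back after roughly two to four weeks and choose the task on agreement between sessions. We should also set a minimum retest reliability beforehand, roughly 0.7, and admit neither task in its present form if both fall short. I cannot say that either task is unstable, but I am fairly confident that the current pilot would not tell us, risking an uninterpretable null a year later.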